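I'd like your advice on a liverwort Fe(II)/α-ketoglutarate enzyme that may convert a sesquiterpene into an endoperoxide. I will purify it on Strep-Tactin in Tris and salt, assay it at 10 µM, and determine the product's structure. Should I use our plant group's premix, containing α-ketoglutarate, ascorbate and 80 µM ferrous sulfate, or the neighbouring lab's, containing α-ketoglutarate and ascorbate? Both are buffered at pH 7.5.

Your product may be fragile, and it will sit in the mixture that made it. Whenever conditions can keep acting on a product, some of what you identify may be the procedure's creation. PCR shows the pattern by a different mechanism: strands from two splice variants pair with each other, producing extra bands that look like new variants.

The first premix supplies at least eight times as much iron as your active sites can hold. With a fungal enzyme, such a supplement can replace the endoperoxide with an isomer of identical mass, probably through O–O cleavage by free Fe(II). For a liverwort enzyme this is only a suspicion, but it could cost you the correct structure.

Start with the second premix, and count on the iron that comes with the protein. Run the first alongside purely for comparison, quench both without acid, and overlay the chromatograms at each candidate mass. If iron exchanges one peak for another, isolate the unsupplemented product. If the products match, either premix will serve. Should the enzyme be inactive without a supplement, try titrating iron up to about 10 µM, or one equivalent, judging by which product appears.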